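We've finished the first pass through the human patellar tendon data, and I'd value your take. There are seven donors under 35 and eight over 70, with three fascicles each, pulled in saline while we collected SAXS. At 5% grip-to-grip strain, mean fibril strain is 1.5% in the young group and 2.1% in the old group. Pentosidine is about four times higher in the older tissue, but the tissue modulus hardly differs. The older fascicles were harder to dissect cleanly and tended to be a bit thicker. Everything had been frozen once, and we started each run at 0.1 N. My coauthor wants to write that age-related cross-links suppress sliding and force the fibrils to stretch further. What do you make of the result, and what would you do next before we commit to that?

The result fits reduced sliding, but doesn't yet show it. Fibrils take up 42% of applied strain in old tissue against 30% in young, yet similar tissue moduli imply a lower apparent fibril modulus with age, which needs explaining. I'd check these in order:

1. Rule out a shifted zero. A 0.1 N preload stresses thicker fascicles less, which should work against your result, but reduced crimp with age could recruit fibrils earlier. Re-zero at a common stress and compare fibril versus tissue strain slopes beyond the toe. This is the quickest discriminating test.

2. Compare starting D-periods at that stress. Strong glycation can shorten the period, though ageing may not, and old fibrils starting just 0.4 nm shorter would be reaching the same period as young ones. If the baselines differ, compare absolute D and stiffness in MPa/nm, with strain secondary.

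3. Check that 5% at the grips means the same midsubstance strain in both groups, using video or a few repeats with markers.

4. Revisit the areas. Adherent matrix would lower the older group's moduli, as could dissection damage. Hydroxyproline per unit length gives a better normalisation.

5. Analyse by donor, seven against eight, and inspect pentosidine within each group, since a pooled correlation mostly reflects age.

6. If the difference survives, measure sliding using photobleached lines, and test causation with paired young fascicles incubated with or without ribose.

Without new experiments, I'd write that older fascicles showed greater fibril strain per unit applied strain, consistent with reduced sliding, and keep cross-links as a proposed explanation in the discussion.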